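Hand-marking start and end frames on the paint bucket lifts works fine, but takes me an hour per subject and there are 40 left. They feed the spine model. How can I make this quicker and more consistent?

Detect the events with a script and review only the doubtful ones. Use a bucket marker, or the hand markers if there isn't one, low-pass filtered at about 6 Hz. Find each lift from the height change, then search outwards from peak speed until speed stays below about 0.05 m/s for 100 ms. If the bucket starts on a force plate, its unloading gives an even cleaner onset.

Tune the thresholds on a few subjects you've already marked and check against the rest. Plot every lift with its events and flag odd durations, which should take minutes per subject. Then rerun the finished subjects so everyone shares one definition.

Export an extra half second at each end, because spinal load often peaks around lift-off and a tight crop can miss it. In two-handed lifts modelled from bucket mass, that peak may read high, since the surface still bears some weight. Evidence is mixed, so check for pelvis residual spikes if you have force plates.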